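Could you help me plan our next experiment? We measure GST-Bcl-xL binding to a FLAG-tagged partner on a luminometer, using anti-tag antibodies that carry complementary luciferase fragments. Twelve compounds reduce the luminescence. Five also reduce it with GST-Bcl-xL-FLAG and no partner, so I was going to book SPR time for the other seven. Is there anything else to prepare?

Your partner-free wells still contain Bcl-xL, so real ligands could dim them too. Hold on to those five. Prepare GST-FLAG and run dose responses with it at the same concentration as GST-Bcl-xL-FLAG, keeping the antibodies and buffer identical. Discard compounds that suppress this tag-only signal at doses comparable to the primary assay. Any of the five that leave it flat should join your other surviving hits for SPR on Bcl-xL without GST. They are only candidates at that stage, because unfolding or aggregating the target could give the same pattern.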